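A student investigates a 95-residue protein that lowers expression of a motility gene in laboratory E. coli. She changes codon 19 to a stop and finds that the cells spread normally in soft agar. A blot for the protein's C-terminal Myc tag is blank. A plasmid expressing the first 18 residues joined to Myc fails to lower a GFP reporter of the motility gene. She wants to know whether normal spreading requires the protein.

Question 1. Do her checks establish that the allele is null?

They do not. The blot misses any product ending before Myc. The ten-residue tag also lengthens her fragment by more than half and could destroy activity that the free peptide retains. This possibility rests on limited evidence, so she must test her own case.

Question 2. Which comparison would settle whether activity remains?

She needs an allele making no product, such as a codon-2 stop with downstream in-frame starts removed. She should measure normalized GFP for that null, the untagged codon-19 allele, wild type and empty vector in one experiment. The fraction of activity retained is (null − mutant)/(null − wild type). Values near zero support loss of repression, and values near or above one indicate that it persists.

Question 3. How does she then answer the question about spreading?

She puts the true null in soft agar. If it spreads normally, the protein is dispensable in that assay. If it alone is abnormal, she checks whether the untagged 18-residue peptide restores normal spreading.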